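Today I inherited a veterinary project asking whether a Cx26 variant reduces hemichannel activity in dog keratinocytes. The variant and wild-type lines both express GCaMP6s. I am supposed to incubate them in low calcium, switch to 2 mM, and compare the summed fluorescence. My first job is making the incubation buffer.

I am tempted to minimize calcium to open every channel. But in keratinocytes, most of that sum can come from a slow wave after the initial spike, perhaps an intracellular amplifier. Incubating at 20 µM can remove the wave, making even wild type look weak. I will begin at 60 µM for 15 minutes. That figure may not transfer to dog cells, so I will bracket it using wild type with and without blocker. I want the buffer that keeps the wave at 2–3 minutes and separates those two conditions best.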